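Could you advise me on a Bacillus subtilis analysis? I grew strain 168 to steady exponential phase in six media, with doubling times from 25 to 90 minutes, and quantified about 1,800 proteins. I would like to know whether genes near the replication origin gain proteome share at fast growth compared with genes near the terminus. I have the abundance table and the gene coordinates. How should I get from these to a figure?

Start by adding every published wild-type, steady-state dataset whose growth rates span twofold or more. Any lone experiment, yours included, can give many genes the wrong direction and flatten or flip the positional trend.

Regress log copy fraction on growth rate one dataset at a time. Average each gene's slopes with weights of 1/SE², where SE is the slope's standard error, and plot those averages against distance from the origin. Finally, repeat on random subsets of conditions of increasing size. A correlation that has not leveled off probably understates the real one.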